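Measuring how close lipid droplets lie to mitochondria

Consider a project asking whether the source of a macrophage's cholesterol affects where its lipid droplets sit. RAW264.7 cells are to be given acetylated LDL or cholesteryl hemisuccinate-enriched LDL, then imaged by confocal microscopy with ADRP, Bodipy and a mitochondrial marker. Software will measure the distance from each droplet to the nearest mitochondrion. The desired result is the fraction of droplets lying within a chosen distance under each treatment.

Add LAMP-2 to the stain, and establish which objects are droplets before measuring any distance. After hemisuccinate loading, ADRP makes convincing rings around lipid in these cells, yet storage is likely mainly endolysosomal. Accepting every ring may inflate the droplet count, and an apparent change in droplet position could then reflect where endolysosomes lie. Findings differ from one laboratory to another, so the check must be made in the cells under study.

1. Load for 48 hours at 300–400 µg LDL protein/ml with serum present. Include native LDL as a baseline, and follow viability because hemisuccinate is toxic.

2. Stain ADRP, LAMP-2, Bodipy and mitochondria in the same specimen. Use one permeabilization shown to retain every signal, since different treatments could favor different populations.

3. Examine intensity profiles in single optical slices. A Bodipy core flanked by LAMP-2 peaks indicates an endolysosome. Where ADRP shares those rings, it cannot identify droplets alone. Where the markers ring different objects, there are two populations to count.

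4. As a first approach to scoring, set a LAMP-2 threshold that leaves the droplets in acetylated LDL cells negative. Admit only ADRP-positive, LAMP-2-negative objects to the droplet set.

5. Express each class as a share of each cell's Bodipy volume, keeping double-positive and unresolved objects separate. This shows how much of the stored lipid the distance analysis represents.

6. Measure from the edge of each admitted droplet to the nearest mitochondrion. Divide the number within the chosen distance by the total number admitted in that cell. A cell with no admitted droplets has no defined fraction and should be recorded separately.

Base the comparison of droplet position on the admitted set alone, and give the number of droplets behind each fraction.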